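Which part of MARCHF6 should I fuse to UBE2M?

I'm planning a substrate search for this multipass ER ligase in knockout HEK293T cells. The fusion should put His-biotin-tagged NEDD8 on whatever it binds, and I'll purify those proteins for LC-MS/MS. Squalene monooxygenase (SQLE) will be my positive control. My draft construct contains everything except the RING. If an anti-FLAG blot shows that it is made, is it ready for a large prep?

No, because a fusion can be present and still do very little. AMFR, another multipass ER ligase, behaves this way: its RING-deleted fusion labels weakly and leaves the membrane-anchored substrate FAF2 without detectable modification. Its short cytosolic CUE and CUE+G2BR fusions label more strongly and modify FAF2.

The most useful change is therefore to clone several RING-free cytosolic pieces of MARCHF6 at the same time as your draft. Don't assume they will win. The AMFR behavior is unexplained, and it isn't established for ligases without a CUE domain, such as yours, or for recognition within the membrane.

Run a small parallel transfection with tagged NEDD8, taking unfused MARCHF6 as your reference. Probe for FLAG, total NEDD8 conjugates and SQLE modification. Include UBE2M alone and a binding-defective fusion to see how much tagging occurs without recognition. If a fragment increases conjugates but leaves SQLE untouched, you may be seeing background, or it may lack the SQLE binding site.

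Scale up whichever constructs increase conjugates and also modify SQLE, preferably two, regardless of size. If all fail, go back to construct design.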